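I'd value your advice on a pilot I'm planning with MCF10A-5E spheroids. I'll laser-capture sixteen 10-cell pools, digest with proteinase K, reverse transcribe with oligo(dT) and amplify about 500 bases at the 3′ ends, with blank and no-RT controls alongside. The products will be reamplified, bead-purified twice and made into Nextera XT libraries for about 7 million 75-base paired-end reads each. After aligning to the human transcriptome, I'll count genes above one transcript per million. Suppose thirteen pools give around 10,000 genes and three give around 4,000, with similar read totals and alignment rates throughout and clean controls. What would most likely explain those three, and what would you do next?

A transcript must survive sectioning, lift onto the cap, be released by proteinase K, leave the cap in the eluate and be copied from its poly(A) tail. Ten cells supply few copies of most messages, so partial capture, degradation or inefficient reverse transcription removes many genes permanently. Amplification then turns the survivors into plenty of authentic human cDNA, and library normalisation evens out read totals. A poor pool can therefore align normally, while negative controls reveal nothing about the loss.

Bead purification and tagmentation also lose material, but by then each original molecule has many copies, making loss of 60% of genes less likely. At sequencing, one transcript per million corresponds to roughly a few aligned read pairs. Sampling will move borderline genes across the threshold, but cannot explain a 6,000-gene gap at equal depth.

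At the final calculation, a few dominant transcripts could push others below the threshold. A real cell state would have to be extreme to do this across ten cells of one clonal line, and should show a coherent expression programme.

The three pools are most likely low-complexity libraries caused by poor RNA recovery or conversion before amplification. Patchy loss of normally low and moderately expressed genes, with detection levelling off early on downsampling, would support this. The next steps are to inspect the capture images and run qPCR for several housekeeping genes on the saved first-round products, looking for late or missing signals. Failed pools should be replaced with fresh captures, screened the same way before library preparation. Deeper sequencing will not restore the missing molecules.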